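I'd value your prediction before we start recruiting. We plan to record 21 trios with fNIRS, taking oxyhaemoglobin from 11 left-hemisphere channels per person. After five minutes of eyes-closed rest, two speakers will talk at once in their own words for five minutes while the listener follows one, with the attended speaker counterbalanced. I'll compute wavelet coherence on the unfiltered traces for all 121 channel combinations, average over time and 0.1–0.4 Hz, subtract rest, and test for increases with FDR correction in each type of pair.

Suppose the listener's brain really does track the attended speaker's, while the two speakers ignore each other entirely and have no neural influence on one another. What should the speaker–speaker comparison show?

Let's draw the two speakers and ask what could link their traces. Coherence responds to a consistent phase relationship, so larger signals in both people aren't enough.

Could doing the same task supply that relationship? Speaking changes breathing, blood pressure and scalp blood flow, and our 0.1–0.4 Hz band includes respiration. But each speaker uses their own words, so their breaths and pauses fall at different times and the relative phase drifts. We would worry much more with a shared script or turn-taking. They do start together, but that transient occupies little of five minutes.

Could the analysis create an increase? Wavelet coherence is above zero even for independent signals, but subtracting an equally long rest removes most of that floor. Spectral changes can shift it somewhat, although irregular speech breathing is unlikely to give more chance alignment than steady resting breathing. Pairing speakers from different trios would check this using data we already have.

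The listener's tracking adds no path from one speaker to the other. So we should expect speaker–speaker coherence to stay near its resting level, most likely with no channel combinations showing an increase after FDR correction, while any reliable increase appears between listener and attended speaker.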